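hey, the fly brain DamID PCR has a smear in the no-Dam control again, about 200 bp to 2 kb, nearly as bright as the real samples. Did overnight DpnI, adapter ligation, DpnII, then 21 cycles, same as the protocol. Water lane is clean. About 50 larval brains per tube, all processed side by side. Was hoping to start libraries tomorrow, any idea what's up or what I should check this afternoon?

My best bet is adapters ligating to broken genomic DNA, with too much surviving DpnII. Some no-Dam smear is common, and 21 cycles can hide a real difference.

1. For breakage or weak DpnII, run leftover undigested DNA, which should be one high band. If it's smeared, re-extract without vortexing. Also redigest leftover template with fresh DpnII for two hours.

2. To check for PCR saturation, amplify control and real templates, sampling at 15, 17, 19 and 21 cycles. If they separate earlier, use fewer cycles.

3. Methylated plasmid or bacterial DNA also amplifies. The fix is fresh reagents kept away from minipreps, and rinsed brains free of gut.

4. Old amplicons could have entered upstream of your water control. Replace the pre-PCR reagents if so.

Start the redigest and cycle series now. With spare control DNA, also run no-DpnI and no-ligase reactions. A smear without ligase means amplicon carryover, one needing ligase but not DpnI means breakage, and one needing both means methylated DNA (also genotype the control stock for Dam).

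Make libraries tomorrow if the real samples pull clearly ahead. Otherwise, re-extract, adding a phosphatase step and cleanup before DpnI so broken ends can't ligate.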